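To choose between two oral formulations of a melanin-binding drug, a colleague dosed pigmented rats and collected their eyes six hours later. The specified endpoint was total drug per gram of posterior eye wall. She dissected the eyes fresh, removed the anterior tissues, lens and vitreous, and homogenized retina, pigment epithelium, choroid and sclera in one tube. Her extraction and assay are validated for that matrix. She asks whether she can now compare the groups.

Her dissection suits the question. Fresh eyes cause trouble when retina is reported separately, because adhering scraps of drug-rich pigment get counted as retinal exposure. In that situation, sampling the fluids in place and giving the globe 90 minutes in 10% formalin helps the layers come apart.

Here, all the layers went into one tube, so pigment transferred between them cannot change the total. Fixation would add work and another recovery check without improving the answer. She should compare the formulations as planned and report the values as posterior eye wall concentrations.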